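An early stop codon can make a protein vanish from a blot while leaving its activity intact. In plasmid-expressed Puumala virus NSs, a 90-residue protein, a stop at codon 21 removes the C-terminally tagged bands, yet the construct inhibits an interferon reporter at least as well as wild type. The obvious follow-up misses the activity too: constructs encoding just those first 20 residues with a C-terminal tag are inactive. Be alert whenever a knockout leaves a short reading frame and your evidence is a missing band or an inactive tagged fragment. You could call an active allele null and wrongly dismiss the protein as unnecessary.

The leftover peptide is the likely agent, since a nearly identical construct with a stop at codon 2 gives little inhibition. A tag may inactivate so short a peptide. Alternatively, the activity may need the downstream sequence that the tagged fragments lack.

1. Keep the exact stop allele for testing, with its downstream sequence intact and nothing fused to its peptide.

2. Build a nearly identical allele that makes no product. A stop at codon 2 is workable, as is removing the first start codon together with the nearby in-frame starts. Check on a blot for products of downstream starts, because removing only the first can leave a shorter protein.

3. Compare both alleles with wild type and empty vector in one activity assay, and repeat it independently. If the stop allele is more active than the no-product allele, do not treat it as null, whatever the blot shows.

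4. Do not let an inactive tagged fragment overrule that result. If you use a tagged fragment, include an otherwise identical untagged control.

5. If the stop allele stays active and you need to know whether the protein is required, first try testing your phenotype with the no-product allele.

This retained activity is established for one stop position in one protein, expressed from a plasmid in one human cell line. Position matters, since a stop at codon 14 in the same gene loses the inhibition. Whether the effect extends to natural expression levels or other proteins is uncertain, so run the comparison there too. Call a stop allele null for an activity only when it behaves like the no-product allele. Until then, call it a truncation, and do not conclude from its normal phenotype that the protein is dispensable.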